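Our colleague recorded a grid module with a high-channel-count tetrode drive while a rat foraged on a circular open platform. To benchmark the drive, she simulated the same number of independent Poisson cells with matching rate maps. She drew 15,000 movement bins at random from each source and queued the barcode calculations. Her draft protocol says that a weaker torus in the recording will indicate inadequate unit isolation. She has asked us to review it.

Analyze the 15,000 most active movement vectors alongside the random ones, for both the recording and the simulation. Random selection can largely erase a recorded torus even with well-isolated units, while helping the Poisson benchmark. The current protocol could therefore condemn a good drive. Switching entirely to active vectors would favor the recording instead, since high activity probably marks dependable oscillation peaks in tissue but marks chance spikes in the model.

Next, add an oscillating benchmark. Sum cosines at the peak frequencies of the tetrode spike spectra, typically around 4 and 8 Hz. Rectify this signal, normalize its mean to one, and apply it as a common multiplier to the simulated rates. Its two subsets should rank as the recording's do.

Put every subset through one pipeline, such as six principal components, reduction by density to 1,200 points, and persistent homology up to H2.

Score each dimension with Γ = 1 − d(B/u(B), R/u(R)). B is the barcode, d is bottleneck distance, and u is the greatest difference between any two bars' births or deaths. To make R, retain the two longest H1 bars and the longest H2 bar, and cut the remainder to the minimum length in their dimension. A reference from the recording measures resemblance to it. For this quality check, use each dataset's own barcode and extend the reference's second H1 bar to match its first.

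Require high H1 and H2 scores, calibrated against shuffled data. The rough guide of 0.6 applies only to an unextended reference. Confirm too that the longest H1 bar survives well beyond the birth of the longest H2 bar.

Finally, repeat for about 20 simulations and random draws, and tabulate all three datasets under both rules. The effect's size is poorly established and needs measuring on this drive. State any reversal, and never declare the torus missing from random bins alone.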